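When we make a usual property compulsory, we lose every true case that lacks it.

Take drug binding sites, mapped with an analogue that attaches under light. Requiring excess drug to block the attachment sounds rigorous, but it can discard real sites of weakly binding drugs, possibly because the analogue holds on more tightly.

Or take malaria parasites that stick to uninfected red cells. Requiring the responsible protein's transcript to be absent from nonsticky parasites can reject the true adhesin, which they transcribe weakly, and favor a passenger possibly displayed alongside it.

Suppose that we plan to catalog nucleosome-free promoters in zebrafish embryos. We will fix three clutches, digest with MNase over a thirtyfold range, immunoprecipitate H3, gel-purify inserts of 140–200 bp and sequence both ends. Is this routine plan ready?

Again one property decides admission, so anything unconventional disappears unexamined. Our gel slice is the blocking test, or the exclusivity rule. In fly and yeast, fragile nucleosomes are shorter than that slice even after the lightest digestion. Zebrafish may be similar, which would put occupied promoters in our catalog, and discarded DNA cannot be reanalyzed.

So first change the purification to retain short inserts. Analyze fragments under about 140 bp separately, normalized to their own total in each digest, because intact particles would otherwise mask them. If fragile nucleosomes are there, the lightest digest should show peaks within promoter troughs, and heavier digestion should weaken them.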